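A microbiologist would assume that deleting DsbA, an enzyme that makes disulfide bonds, leaves its targets without them. Yet I read that in shaken cultures some targets acquire the bonds anyway, probably from air, and so get overlooked.

Iron uptake is similar. Bacteria lacking their transferrin receptor can still grow on that iron-carrying protein, probably because another transporter collects what it sheds. Both assays record success without recording who delivered it.

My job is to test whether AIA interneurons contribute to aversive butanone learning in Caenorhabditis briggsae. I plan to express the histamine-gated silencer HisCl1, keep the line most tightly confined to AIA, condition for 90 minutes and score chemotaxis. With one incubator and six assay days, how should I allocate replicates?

I would be removing one component and counting only the end product. Any substitute would keep that product coming. Here other neurons could stand in, as air and the second transporter seem to, and extra plates would merely make me surer in dismissing AIA.

For this species that is only a suspicion. In C. elegans, though, AIA-restricted lines still learn, probably through compensation, while a broader gcy-28d line barely does. So I'll keep a broad line and spend two days comparing it with the narrow one, crossing odor with histamine. If it shows a defect, I'll hold the other four days until I can knock down its HisCl1 in AIA, verify the knockdown, and replicate the test of whether learning returns.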